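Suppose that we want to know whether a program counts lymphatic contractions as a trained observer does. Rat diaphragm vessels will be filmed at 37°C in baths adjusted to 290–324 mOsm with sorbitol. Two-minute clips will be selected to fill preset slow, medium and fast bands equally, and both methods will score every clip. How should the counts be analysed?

The bath contains a large dose of a supposedly passive solute, and at such doses minor actions can change the process being watched. Sorbitol does so here: replacing 33 mM glucose with it roughly halves frequency with osmolarity unchanged. Measuring an osmotic response would therefore call for mannitol, limited to about 20 minutes, with glucose at a non-suppressive level.

To mislead us, however, the slowing must enter the comparison. Program and observer see the same frames, so a contraction that never occurs is missing for both. The preset bands also ensure that fast rhythms are represented.

Keep the baths as planned. Score the clips blind, plot each pair's difference against its mean, and report bias and limits of agreement, allowing for repeated clips from one vessel.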